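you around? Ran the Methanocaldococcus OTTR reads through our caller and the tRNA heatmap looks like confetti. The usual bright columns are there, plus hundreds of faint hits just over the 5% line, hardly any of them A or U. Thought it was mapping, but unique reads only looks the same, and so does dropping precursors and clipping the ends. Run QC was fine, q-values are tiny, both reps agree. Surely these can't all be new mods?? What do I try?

I doubt they're new mods. In archaeal OTTR libraries, background error is higher at G and C and often exceeds 5%, so my best bet is that your flat cutoff is catching its upper tail. Background varies between sites, so at high depth the noisier ones get tiny q-values even against a base-specific null, and systematic errors reproduce nicely between reps. Your checks already make mapping unlikely.

First, plot mismatch rates for all well-covered positions, split by reference base and substitution, leaving out known modified sites. Compare the fraction of each base called, since these tRNAs are so GC-rich that raw counts will mislead.

- If the whole G and C distributions sit higher, with the faint hits as their tails, it's base-specific background, probably from the RT. Fit a separate beta-binomial null for each base in each library. For high confidence, require q < 0.05 plus a rate above 10% at G/C or 5% at A/U. These are starting values, so raise one if much of that base's background exceeds it.
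- If C-to-T or G-to-T changes dominate, suspect deamination or oxidation, respectively. Model those substitutions separately, and review heating, high pH steps and RNA storage before the next prep.
- If all four bases have similar distributions, the skew is just composition and your overall noise floor is too high for the cutoff. Re-estimate it from these libraries.

Run the same plot on any spike-ins or mRNA fragments, and on an older OTTR library that behaved. Similar noise outside the tRNAs points to a library-wide problem, while a clean older run makes this RNA or reagent batch worth checking. After recalling, the bright columns should survive and most confetti should go. Keep significant sites below the cutoffs separately as moderate-confidence candidates, since some may be real. I wouldn't raise the cutoff to 10% for all four bases, as you'd lose real weak sites at A and U.

If it's still ambiguous, put two or three unmodified in vitro transcripts of these tRNAs through the same prep. Anything that appears there is an artifact. Prioritize survivors that recur at the same structural position across tRNAs. Hyperthermophiles do carry plenty of m5C, ac4C and ribose methylation, but those are mostly silent in untreated mismatch data.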